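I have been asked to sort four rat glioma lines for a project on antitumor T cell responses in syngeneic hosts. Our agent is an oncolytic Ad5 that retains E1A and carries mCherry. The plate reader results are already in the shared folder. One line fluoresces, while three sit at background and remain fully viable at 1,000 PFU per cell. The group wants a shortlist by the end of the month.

Before crossing off three lines, I need to know what their darkness means. Human adenovirus can enter mouse cells, express E1A and stall with no visible reporter or killing. Such cells can still raise MHC I and CD80 and form tumors that respond to treatment. That evidence comes from one mouse line and one backbone, so I must check it in rat cells.

I will infect all four at 0, 10, 100 and 1,000 PFU per cell beside A549, then blot for E1A at 24 and 48 hours. A well washed immediately will reveal inoculum carryover. Faint bands go to RT-qPCR with a no-reverse-transcriptase control.

Any line making new E1A goes on my shortlist. I will exclude one only if it stays negative at the top dose while A549 is positive.

Next I will compare surface MHC I and CD80 with mock at about 100 PFU per cell, using all live cells regardless of mCherry. Efficacy will still need confirming in immunocompetent rats.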